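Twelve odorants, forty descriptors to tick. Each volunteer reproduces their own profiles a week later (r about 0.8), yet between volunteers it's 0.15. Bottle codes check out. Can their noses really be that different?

Partly, yes, but most of that gap is probably in how they use the words. Receptor differences can transform particular odorants, such as androstenone or beta-ionone, but are unlikely to explain disagreement across all twelve. Untrained people often have stable personal vocabularies, so one reliably ticks "floral" where another reliably ticks "soapy", and the correlation counts that as complete disagreement.

First confirm that both correlations were calculated the same way. Then check these possibilities in your existing data, likeliest first:

- They may choose different words for similar perceptions. Compare distances between odorants, which don't depend on which words carry the difference. Average each person's ticks over both visits, calculate the Euclidean distance for each of the 66 odorant pairs, and correlate those between people. Agreement well above both 0.15 and what shuffled odorant labels give points to vocabulary, though it doesn't prove identical sensations. One sharp split, such as pleasant versus foul, can produce high agreement alone, so check within clusters too. You can also merge the forty descriptors into about eight families and recalculate.
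- Favorite descriptors may inflate the 0.8. Correlate each person's profiles for different odorants across the two weeks. If those are also high, subtract their average use of each descriptor and recheck repeatability. This cannot reconcile different vocabularies, because the changes still fall on different words.
- Some odorants may really smell different, or be too weak for some people. Look for disagreement concentrated in a few compounds, with volunteers splitting into groups or ticking very little. Measure detection thresholds for those, and match intensities across the set.

If you need shared words for the next run, cut the list to 15 to 20 distinct terms and spend an hour teaching them with reference smells other than your test odorants. Use 0 to 5 ratings, add intensity and pleasantness, and change codes and order between visits so that people can't recall answers by bottle. If agreement rises substantially, language was the main cause.

If it stays low, or training would erase the differences you want to study, collect pairwise similarity ratings, which need no descriptors. They also check the tick-based distances, which may not fully reflect perceived similarity. The 66 pairs are manageable over two or three sessions. Repeatable disagreement there is much better evidence of different perception.

If you only need average profiles, your data may already be fine. With agreement at 0.15, averaging 30 volunteers gives an expected reliability of about 0.84.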